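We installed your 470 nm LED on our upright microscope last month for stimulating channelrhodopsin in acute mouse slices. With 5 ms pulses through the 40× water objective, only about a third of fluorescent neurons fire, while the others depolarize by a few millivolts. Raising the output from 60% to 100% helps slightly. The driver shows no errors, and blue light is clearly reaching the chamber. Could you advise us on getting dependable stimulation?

The most likely explanation is that too little light reaches the cells for their level of channelrhodopsin expression. A visibly blue spot can still be too weak, so first measure power under the objective with a meter set to 470 nm. Divide by the illuminated area: 1 mW over a 0.5 mm diameter spot is about 5 mW/mm². Around 5 to 10 mW/mm² usually drives cells that express ChR2 well.

1. If irradiance is low, check the light path. Open both epifluorescence diaphragms, remove neutral density filters, and confirm that the cube passes and reflects 470 nm to the sample. Reseat any light guide and adjust the collimator for a bright, even field.

2. If continuous light is strong but pulses are weak, check the driver's current limit and command signal. An analogue input may need a higher voltage than you are supplying. A photodiode will show the actual pulse height and duration.

3. If irradiance is adequate, suspect expression. Hold a cell at −70 mV and apply 100 ms pulses of increasing intensity, about 20 seconds apart. A current that plateaus at tens of picoamps indicates too little opsin, and more light will not help. With AAV, allow at least three to four weeks and record near the injection centre. With a tamoxifen-inducible driver and an allele such as Ai32, opsin may need about three weeks after induction to build up enough for spiking, so check photocurrent against time since tamoxifen in your line. A separate fluorescent reporter does not guarantee strong opsin expression.

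4. If currents are substantial but cells remain below threshold, try 10 to 20 ms pulses, and confirm that they fire normally with current injection. Longer pulses cost some timing precision.

Keep blue illumination brief while finding cells, and allow about 30 seconds of darkness before testing, because ChR2 desensitizes. Once cells fire, use around 1.5 to 2 times their threshold intensity.

If power stays low, please send us your readings at 60% and 100%, the microscope model, filter details and a photograph of the mounting, so we can help distinguish a coupling problem from a faulty unit.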